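In single-molecule colocalization experiments, the dye used to locate surface-tethered DNA can itself attract the labeled protein being tested. This appears to happen between Atto633 on the end of DNA and the human transcription factor TFIID labeled with Atto565-Tris-NTA, a His-tag label. The two labels may stick to each other, or the protein itself may stick to the DNA's dye, in which case changing the protein's label would not help.

The usual approach is to map the DNA spots, count protein arrivals at those positions, and subtract background measured where there is no DNA. That corrects for sticking to the surface, but it cannot correct for sticking to the mapping dye, which sits exactly where the DNA does. Any such event passes the colocalization test and is scored as DNA binding, however precisely the images are aligned. Signal on a control DNA with a mutated binding site does not settle the matter alone, because that DNA also carries a dye. It could reflect either dye sticking or real binding to the mutated DNA.

A workable way to address either cause is to remove the dye once it has done its job. Build a unique restriction site into the labeled PCR primer and anchor the DNA by its other end, so that cutting releases the dye and leaves the protein's binding region tethered. Record the DNA positions, digest in the chamber, wash, and then add protein and score binding against the saved positions. Cutting off about ten nucleotides with NdeI removes roughly 95% of the dye, though how much this reduces false binding isn't established. Bleaching also makes the spots disappear, but it generally leaves dye remnants attached, and whether those stick isn't established.

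To see whether the dye matters in your system, map mutated control DNA carrying the same dye as your test DNA in two matched chambers, then digest one and mock-digest the other. Add the same labeled protein at the same concentration for the same time. Clearly more colocalization on the DNA that keeps its dye indicates that the labeled end contributes false binding.

Only this dye pair is specifically implicated, in an assay on polystyrene-coated glass, and the reach to other dyes, proteins and surfaces isn't established. Leaving the dye on is reasonable when cut and uncut DNA behave alike. With other label pairs, run that comparison before treating colocalization as DNA binding. With Atto633 and Atto565-Tris-NTA, plan by default to cut the dye off after mapping and before adding protein.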